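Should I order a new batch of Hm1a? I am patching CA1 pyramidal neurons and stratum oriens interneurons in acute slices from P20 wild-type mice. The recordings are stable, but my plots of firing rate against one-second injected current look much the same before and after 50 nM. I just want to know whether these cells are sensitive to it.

Overlapping curves can arise with perfectly active peptide, probably because somatic injection bypasses the dendritic boosting of synaptic input. Before reordering, stimulate the Schaffer collaterals at 1 Hz and choose a strength at which half the shocks evoke a spike. Leave it there throughout Hm1a application, then measure the successful fraction again, running vehicle cells in parallel. Near misses need very little extra depolarization to become spikes. That fraction should grow in both your cell types, pyramidal neurons included, and you do not need to block inhibition to see it.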